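A hasty reader might decide that speakers correct their vowels without listening, because corrections continue when software is set to remove the variation from their headphones. Yet much of that variation still gets through, probably because of tracking and filtering errors.

Similarly, flies with a classic "null" allele of the receptor Draper prune their neurons almost normally, suggesting a second receptor. But the allele still makes some protein, and a true null disrupts pruning consistently.

In both cases, something supposedly removed remains, and so looks unnecessary.

Exercise.

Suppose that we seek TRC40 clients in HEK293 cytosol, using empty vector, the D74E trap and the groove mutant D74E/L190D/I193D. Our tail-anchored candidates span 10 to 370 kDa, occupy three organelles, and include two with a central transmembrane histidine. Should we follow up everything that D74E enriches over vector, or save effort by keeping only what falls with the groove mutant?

Solution. The shorter list treats an altered component as an absent one, so anything that it still does will be misread. Like the software setting and the fly allele, the mutant promises a zero that it may not deliver, and real clients could be discarded.

Unlike those remainders, this one is selective, so checking a standard client won't reveal it. Ordinary clients drop, including Sec61β, which has backup routes. Golgins with a central transmembrane histidine persist or increase, perhaps accommodated by the new negative charge.

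Keep the broader list, and flag the two histidine candidates as likely to persist. Add D74E/L190K/I193K, and compare each client-to-bait ratio with D74E on blots. Loss with lysines alone suggests charge-sensitive groove binding, while retention by both mutants suggests another mode.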